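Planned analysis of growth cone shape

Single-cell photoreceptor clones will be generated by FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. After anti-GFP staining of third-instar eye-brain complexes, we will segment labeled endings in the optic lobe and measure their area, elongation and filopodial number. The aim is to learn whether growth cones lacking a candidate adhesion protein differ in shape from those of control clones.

Endings will be assigned to cells before segmentation. Bolwig's nerve is GFP-positive in this genotype despite Gal80, and its ending would contaminate a small sample of growth cones.

Using stacks spanning disc, stalk and lobe, we will identify the nerve as the bundle that crosses the disc, lacks cell bodies there and continues through the stalk beyond the lamina. We will mask it and retain the specimen. Shape will be measured only for endings whose axons lead back to a GFP-positive cell body in the eye disc.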